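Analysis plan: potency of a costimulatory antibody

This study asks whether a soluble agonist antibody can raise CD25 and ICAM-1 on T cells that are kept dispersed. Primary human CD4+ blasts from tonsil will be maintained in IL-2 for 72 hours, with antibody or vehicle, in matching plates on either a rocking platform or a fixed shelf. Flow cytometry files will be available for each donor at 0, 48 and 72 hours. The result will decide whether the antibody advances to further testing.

The natural first analysis would compare every group with the vehicle wells on the shelf. We will avoid that common reference because rocking alone can reduce surface CD25 and ICAM-1 on activated CD4+ cells, even in IL-2. An effective antibody might merely lift rocked cells back to the shelf baseline and appear inactive.

We will first estimate the baseline shift for each donor, marker and time as d = log2(rocked vehicle / shelf vehicle), using median fluorescence of all live single cells. We predict d below zero. Because the evidence is sparse, differs between labs and may not carry over to tonsil cells, a pilot will check the direction, and its mean and spread will set donor numbers.

The primary endpoint will be log2(antibody / vehicle), calculated separately for rocked and shelf cultures and compared within donors. Percent positive will be secondary because it can miss dimming.

We will also confirm reduced clustering and preserved viability. If d is negative, any difference in potency will be attributed jointly to movement, contact and activation, pending LFA-1 blockade in shelf cultures.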